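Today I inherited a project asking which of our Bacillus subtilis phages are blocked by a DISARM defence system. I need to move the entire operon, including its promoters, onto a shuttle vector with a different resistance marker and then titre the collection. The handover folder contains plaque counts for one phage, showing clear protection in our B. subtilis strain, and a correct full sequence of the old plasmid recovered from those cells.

Most people would start with highly competent E. coli, and I nearly ordered some. However, those promoters may work there too, and I do not know whether it tolerates the complete system. If it does not, the survivors will tend to carry disabled operons. I could end up listing phages as insensitive to a defence that was never working.

The folder tells me that our B. subtilis keeps this operon intact and active, which matters more than colony yield. I will transform the assembly directly into it, scaling up if necessary, sequence several plasmids from end to end and bank the correct ones in that strain. Should I keep finding different disabling mutations, I will reconsider the host before picking another plate.

For each phage, I will divide the titre on empty vector by the titre on the new construct, with three biological replicates and the old plasmid as a positive control.

This precaution rests on slim evidence from another defence system. Comparing intact, active clones recovered through each host would tell me whether DISARM needs it.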